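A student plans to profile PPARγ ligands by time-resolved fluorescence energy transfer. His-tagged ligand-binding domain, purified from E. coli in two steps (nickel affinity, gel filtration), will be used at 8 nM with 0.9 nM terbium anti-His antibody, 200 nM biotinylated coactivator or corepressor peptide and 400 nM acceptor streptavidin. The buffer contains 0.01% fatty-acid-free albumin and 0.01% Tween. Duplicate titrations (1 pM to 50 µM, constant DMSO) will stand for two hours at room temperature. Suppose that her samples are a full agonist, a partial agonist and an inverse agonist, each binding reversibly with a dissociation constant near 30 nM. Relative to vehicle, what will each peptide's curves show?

Let's follow the receptor from the bacterium to the well. It can pick up fatty acids in E. coli, and some may survive both columns, potentially raising basal coactivator binding and competing with ligands. But we then dilute it to 8 nM, so even full occupancy brings only roughly that much lipid. Fatty acids typically bind with micromolar affinity, and we have about 1.5 µM fatty-acid-free albumin to capture them over two hours. To distort the curves, lipid would have to bind far more tightly or leave far more slowly than is likely.

Next we follow the added ligand. Some will partition into albumin, Tween micelles or plastic, and the receptor can take at most 8 nM. This may shift midpoints rightward, but 50 µM is over a thousand times the dissociation constant, so we should still reach plateaus. Finally, streptavidin has enough sites to capture the peptide, and the antibody samples receptor regardless of ligand, so transfer should track peptide binding.

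Relative to vehicle, we therefore expect the coactivator signal to rise strongly with the full agonist, rise less with the partial agonist, and fall with the inverse agonist, as far as basal binding allows. The corepressor signal should fall with the full agonist and rise with the inverse agonist, while the partial agonist will most likely give a smaller fall or little change. Responding curves should be sigmoidal, with midpoints roughly in the tens to low hundreds of nanomolar, and will differ mainly in direction and plateau height.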